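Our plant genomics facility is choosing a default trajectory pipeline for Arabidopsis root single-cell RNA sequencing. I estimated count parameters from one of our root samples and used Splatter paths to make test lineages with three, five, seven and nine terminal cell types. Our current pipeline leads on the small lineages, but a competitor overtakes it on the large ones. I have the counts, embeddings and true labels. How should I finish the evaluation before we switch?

Begin by finding out whether your large test lineages are still tree-shaped in expression space. Fitting count parameters to roots does nothing to keep Splatter's paths apart. With more forks, a tip is likelier to end up beside an unrelated segment, so the competitor could be winning merely by coping with accidental bridges.

1. Link each cell to its nearest neighbours and record the share of links between branches that have no junction in common. Do this in normalized expression and in both pipelines' embeddings. Bridges everywhere implicate the simulator. If only one embedding has them, try giving it more dimensions.
2. Graph that share against lineage size, then graph accuracy against it among replicates of each size.
3. Make your decision from sizes where bridges are scarce. No validated threshold exists, so check your cutoff against plots coloured by true branch.
4. Rerun with a differently built simulator, applying the same checks and keeping cells per branch equal.

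Switch if the competitor still leads on cleanly separated lineages from both sources. An advantage limited to bridged data matters only if your root cell states overlap similarly.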